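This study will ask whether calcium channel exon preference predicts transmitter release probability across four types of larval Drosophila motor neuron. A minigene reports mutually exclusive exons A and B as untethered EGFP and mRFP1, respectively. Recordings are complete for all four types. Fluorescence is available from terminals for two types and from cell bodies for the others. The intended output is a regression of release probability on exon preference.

Obtain terminal measurements for all four types before fitting anything. Terminals can exaggerate the dominant exon's lead relative to somata, so mixing sites could manufacture a correlation. With evidence from only one gene, no standard correction exists.

We will add a color-swapped reporter and use sqrt(R1 × R2) as the predictor, with R1 being terminal red/green when B is red and R2 being terminal green/red when B is green. Wherever both compartments are imaged, we will compare their B/A values within animals. A shift that survives swapping follows the exon, while one that inverts indicates a color artifact.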